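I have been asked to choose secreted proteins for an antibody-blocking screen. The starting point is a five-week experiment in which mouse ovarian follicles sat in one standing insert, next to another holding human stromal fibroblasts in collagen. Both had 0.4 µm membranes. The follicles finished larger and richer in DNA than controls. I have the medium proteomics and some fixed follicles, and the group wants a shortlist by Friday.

My shortlist depends on the effect being soluble, which those membranes don't guarantee. Fibroblasts can reach a neighboring insert in about three weeks and wrap its contents in cells and matrix, raising both size and DNA. The evidence is thin and differs between labs, so I need to check our material.

I'll stain the follicles, including their surfaces, for a human-specific nuclear antigen, with source gel and unexposed follicles as controls. I'll also test filtered conditioned medium before ordering blocking antibodies. Friday's list will be provisional and will say that contact was not excluded.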